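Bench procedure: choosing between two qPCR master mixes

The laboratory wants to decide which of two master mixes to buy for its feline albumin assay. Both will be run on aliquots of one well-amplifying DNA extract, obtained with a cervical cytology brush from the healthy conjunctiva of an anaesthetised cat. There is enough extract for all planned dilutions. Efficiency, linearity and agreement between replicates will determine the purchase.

Collection devices matter when DNA is scarce or when samples taken in different ways are compared. From normal eyes of anaesthetised cats, at least one small flocked swab gives about five to six times a cervical brush's host DNA on average. Here both mixes receive the same ample extract, so the device cannot favour either, and the standard procedure applies.

1. Mix the extract and prepare one five-point dilution series, so that both mixes share identical template.
2. Run every dilution in triplicate with each mix, using the same primers and template volume, to isolate the effect of the reagent.
3. Include no-template controls for both mixes to reveal contamination or primer artefacts.
4. Plot cycle threshold against log10 input and calculate efficiency as 10^(−1/slope) − 1. Values of about 90% to 110% are normally acceptable.
5. Compare linearity and replicate scatter, since an earlier threshold alone does not show that a mix is better.

Proceed with the existing brush extract, and buy the mix with acceptable efficiency and the more consistent replicates.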